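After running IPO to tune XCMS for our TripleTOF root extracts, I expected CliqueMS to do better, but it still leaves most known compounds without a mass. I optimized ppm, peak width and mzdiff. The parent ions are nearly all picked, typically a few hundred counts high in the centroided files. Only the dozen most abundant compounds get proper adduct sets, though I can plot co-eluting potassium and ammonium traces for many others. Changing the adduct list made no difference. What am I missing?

My best bet is centWave's prefilter, which you didn't tune. Its default requires three scans of at least 100 counts, so in centroided TripleTOF data with parents only a few hundred counts high, it can keep the parents and discard their weaker adducts. CliqueMS needs at least two related features to infer a neutral mass, and it can't use traces that XCMS hasn't picked.

Take five failed compounds and look for their potassium and ammonium adducts in the XCMS peak table. If they're absent, rerun one file with prefilter = c(0, 0), noise = 0 and snthresh = 6, keeping your other settings. Lowering snthresh alone won't help, because the prefilter acts first. Expect slower processing and more junk, and remove the junk with blanks and replicate consistency after annotation. If the adducts still aren't picked, check that they span enough consecutive scans, and try snthresh = 3 to 5 or a lower minimum peak width.

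Then keep the strictest settings that preserve the adducts of known compounds, including weak and early ones. Judge by correct neutral masses, since IPO scores isotope peaks and can favor settings that lose adducts.

If they're already picked, compare their clique assignments with the parent's. Different cliques suggest that peak shapes correlate poorly, as even true adducts can, so try retention time grouping with CAMERA's groupFWHM, a more concentrated pool or longer MS1 accumulation. The same clique points to mass error, so loosen CliqueMS's own annotation tolerance from 10 to about 20 ppm.

For compounds with only one usable ion, keep it as a tentative [M+H]+ and assign it by accurate mass, retention time and MS/MS against standards.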